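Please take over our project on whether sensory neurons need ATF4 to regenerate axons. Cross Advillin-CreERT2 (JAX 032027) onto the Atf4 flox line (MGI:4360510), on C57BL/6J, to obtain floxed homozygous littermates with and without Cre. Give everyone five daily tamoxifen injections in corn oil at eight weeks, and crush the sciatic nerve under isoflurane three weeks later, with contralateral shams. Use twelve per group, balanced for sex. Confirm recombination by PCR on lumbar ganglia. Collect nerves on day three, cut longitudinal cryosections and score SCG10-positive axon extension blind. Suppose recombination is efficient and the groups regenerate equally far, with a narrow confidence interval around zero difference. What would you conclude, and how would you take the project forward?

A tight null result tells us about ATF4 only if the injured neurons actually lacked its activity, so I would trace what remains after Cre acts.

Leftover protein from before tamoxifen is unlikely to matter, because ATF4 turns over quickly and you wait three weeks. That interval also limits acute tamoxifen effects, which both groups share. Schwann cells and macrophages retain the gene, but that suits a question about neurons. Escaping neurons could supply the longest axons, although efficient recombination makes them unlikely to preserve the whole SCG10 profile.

The other half of the comparison is still unexamined: do the mice without Cre make normal ATF4? They are floxed homozygotes, so we are trusting that the inserted sequences are harmless. Atf4 is a small gene, leaving little room for a loxP site or selection cassette to sit clear of splice junctions and regulatory sequence. An insertion that disrupts either could weaken or silence it throughout the body. Cre would then delete a gene that was already inactive, giving exactly this efficient recombination and tight zero difference. Neither the shams nor the PCR would expose that, and a blank protein lane from Cre-positive mice would look like success. Small, sickly or missing homozygotes would be a warning, but only against littermates with a normal allele.

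I would therefore not call ATF4 dispensable while that risk is untested. Intercross heterozygotes without Cre, crush the nerve, and compare ATF4 protein in ganglia from floxed homozygotes and wild-type littermates, with Cre-positive samples alongside. A blank wild type means that the induction or assay needs fixing. If floxed controls match wild types and Cre removes the signal, your negative result stands for day three. If the controls are already deficient, this line cannot answer the question, and you should switch to a validated conditional allele.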